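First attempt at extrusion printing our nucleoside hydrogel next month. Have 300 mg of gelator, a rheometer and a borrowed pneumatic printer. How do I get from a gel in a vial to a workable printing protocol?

Start with 1 mL batches at three concentrations around your vial recipe. At 2% w/v, each costs 20 mg. If heat-set, load warm into cartridges, spin out bubbles and age overnight.

Run an amplitude sweep on each, then reload and alternate 0.1% and about 700% strain, watching for slip or ejection. Milder strains may overstate recovery from extrusion, since a fibrillar gel can flow with much of its network intact. Pick the weakest formulation that regains most of its original stiffness within about 30 seconds, or comes closest, and extrudes a continuous filament that holds its shape.

With a 22G tapered nozzle, raise pressure from 10 kPa until flow is steady. Print lines at 5 to 10 mm/s with 0.3 mm layers, then a small grid, recording temperature and gel age.

If lines spread, increase speed or concentration. If they crumble or weep, try less gelator or a wider nozzle. Persistently slow recovery calls for a support bath. Practise with hair gel first to save material.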